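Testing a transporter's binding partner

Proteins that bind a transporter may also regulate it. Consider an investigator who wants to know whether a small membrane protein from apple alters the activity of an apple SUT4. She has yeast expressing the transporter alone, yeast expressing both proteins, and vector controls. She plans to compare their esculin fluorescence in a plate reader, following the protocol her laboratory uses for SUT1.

The usual protocol supplies 1 mM esculin, which can leave a functional SUT4 with no signal above the vector control. An inhibitory partner would then have nothing visible to inhibit. The likely cause is low occupancy, described by v/Vmax = S/(Km + S), where S is substrate concentration. For an illustrative Km of 8 mM, the carrier reaches 11% of capacity at 1 mM and 50% at 8 mM. Success with high-affinity SUT1 therefore offers no assurance.

The first and most important task is to find a concentration that reveals the transporter alone. Prepare 8 mM esculin in 25 mM phosphate or citrate buffer at pH 5, confirm that it remains in solution, and dilute portions to 4, 2 and 1 mM. Avoid high calcium, which inhibits uptake. The 8 mM starting point rests on sparse data for the potato protein, and findings elsewhere are inconsistent, so use the dilutions to check it. A published sucrose Km is only a rough guide to esculin affinity.

Suspend pelleted transporter and vector cells separately in 200 µL of each solution. After 60 minutes of shaking at 30 °C, centrifuge at 1,300 × g for five minutes and give two 200 µL buffer washes. Read the resuspended cells at 367 nm excitation and 454 nm emission, and normalize to OD600. Adopt a concentration that consistently distinguishes the two strains, then refine the pH.

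Next, establish specificity by including 20 mM sucrose in the incubation, with glucose and sorbitol in parallel controls. Look for a distinctly larger decrease with sucrose. So small an excess of competitor is not expected to abolish uptake.

Only then should strains with and without the partner be compared. If the transporter remains at background, assay radiolabelled sucrose before declaring it inactive. Higher concentrations are unlikely to overcome retention inside the cell or an inability to carry esculin.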